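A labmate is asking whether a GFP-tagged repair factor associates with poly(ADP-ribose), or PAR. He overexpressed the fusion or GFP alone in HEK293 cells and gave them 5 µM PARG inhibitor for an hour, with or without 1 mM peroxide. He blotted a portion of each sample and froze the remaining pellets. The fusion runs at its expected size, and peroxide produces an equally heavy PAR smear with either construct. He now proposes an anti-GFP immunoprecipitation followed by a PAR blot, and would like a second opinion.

The thing to rule out is that the overexpressed protein prevents its own ligand from being made. This happens with CHD6, which in excess strongly lowers peroxide-induced PAR, probably by altering antioxidant defenses. A PARG inhibitor cannot compensate, because it only slows degradation. Such a protein should be captured from extracts on immobilized biotin-PAR and detected through its tag.

His lysate blot already settles the matter. Cells carrying the fusion induce as much PAR as cells carrying GFP, so the polymer is available and his immunoprecipitation is appropriate. He can proceed as follows.

1. Lyse the pellets in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT. Include protease inhibitors, plus PARP and PARG inhibitors so that polymer is neither made nor lost in the tube.
2. Sonicate briefly, clarify by centrifugation, and match the protein concentrations. Set aside some of each extract as input.
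3. Rotate equal amounts of extract with anti-GFP beads for about two hours at 4°C. Process both constructs, with and without peroxide. Ideally, include peroxide-treated cells expressing GFP-CHD4, a known binder that leaves PAR induction intact.
4. Wash the beads several times in cold lysis buffer, and elute in hot SDS sample buffer.
5. Run the inputs beside the eluates. Probe for PAR, and also for GFP to confirm that each bait was recovered.

Association would appear as a peroxide-induced PAR signal that comes down with the fusion but not with GFP alone. An empty lane says little if the known binder fails too.

He can follow a positive result with laser micro-irradiation, where PAR-dependent recruitment should vanish under PARP inhibition and linger under PARG inhibition. Claiming direct binding would require purified protein, since a partner in the extract could provide the link.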